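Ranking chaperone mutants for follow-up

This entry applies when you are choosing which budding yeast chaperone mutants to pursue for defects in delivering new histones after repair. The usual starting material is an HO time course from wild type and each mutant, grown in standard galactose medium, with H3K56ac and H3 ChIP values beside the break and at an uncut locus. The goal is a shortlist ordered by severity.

A quick ranking could sort noise, because even wild type stays roughly flat: sirtuins apparently erase newly deposited H3K56ac.

1. Repeat with and without 25 mM nicotinamide, present from before reassembly onward, to block removal.
2. Sample densely as each strain's repair product appears, because the protected signal still fades.
3. Calculate (H3K56ac IP/input)/(H3 IP/input) relative to uncut starting values, keeping loci separate to expose global drug effects.
4. Rank only once treated wild type shows a break-specific rise, because the evidence covers just one break and strain background.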